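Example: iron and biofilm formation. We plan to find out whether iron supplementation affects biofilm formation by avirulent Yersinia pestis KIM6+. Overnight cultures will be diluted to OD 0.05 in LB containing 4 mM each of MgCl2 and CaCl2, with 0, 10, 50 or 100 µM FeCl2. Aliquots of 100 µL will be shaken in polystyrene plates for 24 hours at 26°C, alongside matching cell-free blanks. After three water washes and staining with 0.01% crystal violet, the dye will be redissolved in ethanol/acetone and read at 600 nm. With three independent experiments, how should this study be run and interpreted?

Crystal violet assays were developed on bacteria that stick firmly to plastic, and they assume that retained dye tracks attached biomass. KIM6+ fits those requirements. It retains the hms locus and makes an adherent polysaccharide matrix at 26°C, so gentle, consistent washing should leave a measurable film.

Iron could lower staining simply by inhibiting growth, but it would have to reduce the yield appreciably. That is unlikely at 100 µM or less in LB, where much of the iron will oxidise or bind to medium components. Reading culture density before washing will check this, provided you remember that clumping and attachment also lower planktonic OD. Iron precipitates might retain some dye, but there is at most about half a microgram of added iron per well, and your matching blanks should capture most of that small background.

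Run the study as planned, using fresh FeCl2 stock and guarding against evaporation. Subtract each dose's own blank, confirm that readings are in the linear range, and compare doses with the unsupplemented control across the three experiments, reporting growth alongside. A dose-related change in staining with similar growth means that supplementation alters attached biofilm. LB already contains several micromolar iron or more, so a flat response would mean that extra iron has no detectable effect in this medium, leaving the effect of iron starvation untested.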